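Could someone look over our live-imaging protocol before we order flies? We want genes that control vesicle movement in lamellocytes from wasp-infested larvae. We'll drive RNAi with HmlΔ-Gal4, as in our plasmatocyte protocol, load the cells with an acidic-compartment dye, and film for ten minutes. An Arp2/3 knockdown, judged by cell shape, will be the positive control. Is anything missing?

Best answer: You are carrying both a tool and its control from one cell type into a relative. Related cells can differ in which promoters they use and which proteins they depend on, so either part can fail while being used exactly as before.

Both are affected here. HmlΔ-Gal4 is off in lamellocytes, so normal vesicle movement could just mean that the target is still present. Losing Arp2/3 or WAVE deforms plasmatocytes but leaves lamellocytes looking normal. Misshapen plasmatocytes in the dish might then reassure you about knockdown in cells that have none.

Order Tep4-Gal4, Bloomington 76750. It's known as a progenitor driver, but is also active in lamellocytes, more strongly than atilla-Gal4, and its early start probably gives old protein longer to decay. Replace your control with frl, Rac2 or Cdc42 RNAi, which makes lamellocytes stellate, and run luciferase RNAi alongside.

Depletion is established only for Frl and WAVE, so stain for your trafficking proteins where antibodies exist. Signal should largely vanish from lamellocytes and remain in the plasmatocytes beside them.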